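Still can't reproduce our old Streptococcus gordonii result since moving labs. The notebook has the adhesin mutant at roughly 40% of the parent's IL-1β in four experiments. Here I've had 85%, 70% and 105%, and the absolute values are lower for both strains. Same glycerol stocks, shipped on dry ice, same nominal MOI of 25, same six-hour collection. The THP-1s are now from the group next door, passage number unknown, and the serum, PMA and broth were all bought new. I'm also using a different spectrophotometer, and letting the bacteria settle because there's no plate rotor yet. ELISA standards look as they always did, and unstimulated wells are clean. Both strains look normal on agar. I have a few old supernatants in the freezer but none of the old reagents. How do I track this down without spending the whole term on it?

I'd suspect the THP-1s and their differentiation first, then bacterial contact and dose. Test for mycoplasma and order authenticated, low-passage cells now. Meanwhile, recalibrate OD against CFU for both strains, dispersing chains, and assay old supernatants beside new ones. Recovering the old values clears the ELISA.

Next, compare both strains settled versus spun (300 × g, five minutes, borrowed rotor) at MOIs of 10, 25 and 50, including LPS plus nigericin. If spinning or dose restores the gap, adopt that. A weak nigericin response implicates the cells, so try fresh ones with 10, 25 and 100 ng/ml PMA for 48 hours, then a day's rest.

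If neither helps, confirm the mutant by PCR and compare adhesion across broths and serum lots, since both can alter binding. Extra mutant uptake might also hide the gap, so measure intracellular CFU and IL-1β with and without serum opsonization. If uptake differs, compare at matched intracellular loads before blaming it. Allow about a month.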